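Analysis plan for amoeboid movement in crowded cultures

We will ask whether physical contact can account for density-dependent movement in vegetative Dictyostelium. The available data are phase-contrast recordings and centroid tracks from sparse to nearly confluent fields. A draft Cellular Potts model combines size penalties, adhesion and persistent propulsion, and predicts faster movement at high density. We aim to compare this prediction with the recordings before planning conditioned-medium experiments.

The prediction will be interpreted only after it has been tested in connected cells. Size penalties do not prevent a simulated amoeba from breaking up and crossing its neighbours. This can create a speed increase that neither centroid plots nor additional replicates would reveal as false.

Integrity will be assessed first. We will watch crowded runs with a separate colour for each amoeba, count connected components per label with periodic wrapping, and plot the proportion of fragmented cells against density.

The primary comparison will be the full density series with and without enforced connectivity, all other settings being equal. Since the constraint rejects some moves, we will verify isolated-cell migration against the sparse recordings and recalibrate where required. The artefact's magnitude is not established for this system, so we will repeat the comparison across plausible propulsion strengths and contact energies.

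An increase that disappears or reverses when fragmentation stops will be classed as an artefact. One that survives will be investigated by removing model ingredients individually.

Comparison with the recordings will use the density counted in each field. We will exclude equilibration and sample simulated positions every 50 Monte Carlo steps to limit lattice jitter. Directional autocorrelation will be calculated as C(τ) = ⟨e(t)·e(t+τ)⟩, with e the unit direction of travel. We will fit φ·exp(−τ/τp) at positive lags, examine each fit, and compare the density trends of speed and persistence time τp. Faster movement without longer persistence will prompt further scrutiny. Clustering and neighbour alignment will be secondary outcomes, with little weight given to local streams, which inadequate models also generate.

Should the connected model fail, additions will be based on protrusion and contact behaviour visible in the recordings. A successful model will establish sufficiency only, so the conditioned-medium experiments will still be needed to address secreted signals.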